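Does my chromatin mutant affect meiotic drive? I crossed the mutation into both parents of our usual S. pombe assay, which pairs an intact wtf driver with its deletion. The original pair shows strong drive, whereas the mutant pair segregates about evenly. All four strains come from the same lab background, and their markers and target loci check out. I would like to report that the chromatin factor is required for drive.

Hold that claim until you have sequenced the driver's nearest paralogs in all four parents. While you introduced the mutation, gene conversion may have given one of them antidote activity against your driver. If both mutant parents inherited it, drive could vanish without the chromatin factor being involved.

Amplify candidates from unique flanks, beginning with antidote-only genes, and read them completely for tracts copied from the driver. How commonly this occurs is unknown, so test any suspect by deleting it in both mutant parents and seeing whether drive returns.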